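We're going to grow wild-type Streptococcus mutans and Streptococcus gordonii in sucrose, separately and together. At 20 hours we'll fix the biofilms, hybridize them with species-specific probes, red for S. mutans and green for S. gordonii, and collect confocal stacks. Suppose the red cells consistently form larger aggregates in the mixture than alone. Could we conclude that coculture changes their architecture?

With one color per organism, it's reasonable to ask whether the marking could create the structure. That can happen with inherited reporters: for unknown reasons, an mCherry construct can cause clumping in one S. mutans isolate but not another. To influence how a biofilm develops, however, a label has to be there while it develops.

Yours arrives after fixation. The cells that build these aggregates carry no reporter, vector or added resistance marker, and they are dead before they meet a probe.

So yes, a reproducible difference would support an effect of coculture under these conditions, though it wouldn't identify the mechanism. Keep your color assignment, process the single and mixed biofilms alike, and compare aggregate sizes as planned.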